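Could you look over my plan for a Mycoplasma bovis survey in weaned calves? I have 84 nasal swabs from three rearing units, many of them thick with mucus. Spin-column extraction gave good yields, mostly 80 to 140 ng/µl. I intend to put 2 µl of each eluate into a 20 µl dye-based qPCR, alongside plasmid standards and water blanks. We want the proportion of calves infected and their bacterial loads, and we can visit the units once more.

Add a tenfold dilution of every eluate to that plan. Columns do not always remove inhibition from nasal material, and plasmid standards will amplify well even when your samples cannot. If dilution removes more than 3.3 cycles of delay, it more than repays the lost target. In sheep, this can multiply the number of positives. That evidence is narrow and may not transfer to calves, so let your own plates decide.

1. Review the DNA input. Yours is 160 to 280 ng per reaction, and around 200 ng is a warning sign. This is not a validated cutoff, and host DNA is only a suspected cause.
2. Mix 5 µl of each eluate with 45 µl of nuclease-free water. Run 2 µl of this beside 2 µl of the original, for all 84 calves.
3. Accept amplification in either well if the melt peak matches your standard and the blanks are clean.
4. Where both amplify, calculate ΔCq = Cq(1:10) − Cq(neat). It should match the magnitude of your standard curve's slope, about 3.3. Much smaller or negative values mean inhibition.
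5. Tally calves detected only after dilution against those detected only neat, and choose the working dilution accordingly. An average ΔCq omits the completely blocked samples. If dilution rescues none and ΔCq is about 3.3, use neat DNA.
6. For inhibited samples, multiply the copies in the diluted well by ten. Use a 1:100 well or a spiked control to see whether inhibition persists.
7. On your return visit, collect nasopharyngeal swabs and test them the same way. Dilution cannot recover organisms that a shallow swab never picked up.
8. Verify some positives and negatives with an independent PCR suited to M. bovis, and sequence the products, since related mycoplasmas can also give bands.

Present the nasal figure as detectable shedding, because the proportion infected could be much higher.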